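An immunologist would naturally assume that a published disabling mutation makes a safe negative control. Take K66A in HLA-A2, the protein that displays peptides to T cells. Some T cells respond to it regardless, probably because they rely on other contacts and need very little stimulation. Impairment falls short of absence, and how far short depends on which cell you ask.

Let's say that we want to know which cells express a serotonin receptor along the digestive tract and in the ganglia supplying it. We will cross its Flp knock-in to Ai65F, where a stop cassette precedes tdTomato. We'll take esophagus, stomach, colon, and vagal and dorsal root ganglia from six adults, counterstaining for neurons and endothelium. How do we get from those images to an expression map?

We are about to trust the cassette as the immunologist trusts the mutation. Our sensitive responder is a microscope looking at a very bright protein, and our different T cells are the different tissues. Wherever silence fails, we will draw expression that isn't there, and all six mice may agree.

The analogy can't tell us where, or by what mechanism. You simply have to know that Ai65F can make tdTomato in gut, bladder and tracheal vessels without any Flp. The evidence is limited and the cause unknown, but start by calling those vessels probable background.

Prepare the same five tissues from reporter-only mice, with equal copy number, staining and exposure. Compare nerves with nerves and vessels with vessels, and remove shared labeling before anyone proposes a developmental explanation. Then remember that a cross can capture most expressing vagal neurons yet miss most in dorsal root ganglia. Test agonist responses in both red and dark neurons, separately for each ganglion.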